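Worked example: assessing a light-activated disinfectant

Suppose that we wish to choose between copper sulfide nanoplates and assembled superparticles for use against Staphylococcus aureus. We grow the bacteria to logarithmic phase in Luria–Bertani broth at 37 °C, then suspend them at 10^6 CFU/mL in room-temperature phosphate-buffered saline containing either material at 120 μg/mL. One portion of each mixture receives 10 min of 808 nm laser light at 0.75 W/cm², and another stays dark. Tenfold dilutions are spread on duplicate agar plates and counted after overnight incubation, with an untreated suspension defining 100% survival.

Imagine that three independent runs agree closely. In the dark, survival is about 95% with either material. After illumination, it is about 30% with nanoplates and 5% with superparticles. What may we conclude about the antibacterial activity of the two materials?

The laser deserves attention first, because no particle-free suspension was illuminated. It delivers 450 J/cm², but water, saline and S. aureus all absorb weakly at 808 nm, as does an ordinary clear vessel. The bacterium's carotenoid pigment and porphyrins absorb mainly at much shorter wavelengths. Warming without particles should be roughly a few degrees, whereas killing within ten minutes requires a rise from room temperature to around 50 °C. Light alone is therefore unlikely to explain a 70% loss, and identical exposures cannot by themselves explain the gap between materials. A laser-only sample would confirm this directly.

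The buffer and particle surfaces could also do more than intended. Saline offers no nutrients and lacks the broth components that bind copper, so leached ions or residual surface ligands could be toxic. Particles could also gather cells into clumps that each yield one colony, or be carried onto the agar and inhibit growth. The dark mixtures share all these exposures, however, and lose only about 5%. Dilution and copper binding by the agar medium further limit carryover. Any extra copper released by illumination is part of the material's light-triggered action.

Plating adds its own stress, since some heat-injured cells may be alive yet slow to form colonies. Ordinary nonselective agar favours recovery, and both groups receive the same incubation. To erase the difference, about five of every six superparticle survivors would have to be missed while nanoplate survivors were counted, which is unlikely.

Both materials thus show light-activated antibacterial activity with little dark effect over this exposure, and the superparticles are the better choice at the tested mass concentration and light dose. They reduce the viable count by 95%, or about 1.3 logs, against 70%, or about 0.5 log, leaving sixfold fewer survivors. This falls short of the several logs expected of a disinfectant and does not distinguish among heat, reactive oxygen and copper release as the cause.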